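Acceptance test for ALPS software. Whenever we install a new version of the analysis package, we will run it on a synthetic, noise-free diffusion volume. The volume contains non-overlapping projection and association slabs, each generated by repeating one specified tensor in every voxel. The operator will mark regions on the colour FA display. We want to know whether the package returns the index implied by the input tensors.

1. Use ordinary placement. A second placement avoiding λ2/λ3 above 1.8 matters in older human brains, where similarly coloured voxels can give different indices. Here, all voxels within a slab are identical, so position cannot alter the answer.

2. Mark a 2 × 2 voxel region inside each slab, so that each samples one tensor.

3. Work out (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc) from the input tensors to obtain the expected value.

4. Accept the installation if its output agrees to within numerical precision.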